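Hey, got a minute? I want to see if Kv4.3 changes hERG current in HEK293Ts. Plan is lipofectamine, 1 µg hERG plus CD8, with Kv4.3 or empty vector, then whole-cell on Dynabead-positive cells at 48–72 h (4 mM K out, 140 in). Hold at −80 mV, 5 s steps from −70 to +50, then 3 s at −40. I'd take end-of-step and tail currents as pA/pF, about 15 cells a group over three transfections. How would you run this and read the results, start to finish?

I'll follow one cell through this. For two or three days it makes CD8, hERG and perhaps Kv4.3, and then it is lifted, beaded and patched. At −80 mV both channels are closed. On a strong depolarisation, Kv4.3 opens within milliseconds and inactivates over tens to hundreds of milliseconds, so little remains at five seconds. Back at −40 mV, hERG quickly recovers from inactivation and closes slowly, giving a large tail, while Kv4.3 stays mostly inactivated.

Could I be counting other currents as hERG? Leak, endogenous channels and residual Kv4.3 could matter at the end of the most positive steps, where hERG is largely inactivated. To distort the tail comparison, though, they would have to supply a sizeable, slowly decaying share of a current that is typically hundreds of picoamps or more. That is unlikely at −40 mV with a good seal.

Meanwhile, my pipette is dialysing the cell, so hERG may run down. Thirteen sweeps starting 20 seconds apart take just over four minutes, and with MgATP inside and a fixed start time, I'd expect a small, similar loss in both groups.

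So I'd run it as planned, matching total DNA and recording both groups at the same temperature and time after transfection. I'd get a gigaseal, note capacitance, compensate series resistance by about 70–80%, and start 10 mV increments three minutes after break-in. The early transient confirms Kv4.3 expression, and 1–5 µM E-4031 in a few cells per group should abolish the tail and reveal the end-of-step background. I'd plot both currents in pA/pF, expecting a bell-shaped end-of-step curve peaking around 0 mV and a saturating tail curve, which I'd fit with a Boltzmann function. A changed maximal tail means Kv4.3 coexpression alters functional hERG density, and a shifted midpoint means altered activation, although neither alone shows direct interaction.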